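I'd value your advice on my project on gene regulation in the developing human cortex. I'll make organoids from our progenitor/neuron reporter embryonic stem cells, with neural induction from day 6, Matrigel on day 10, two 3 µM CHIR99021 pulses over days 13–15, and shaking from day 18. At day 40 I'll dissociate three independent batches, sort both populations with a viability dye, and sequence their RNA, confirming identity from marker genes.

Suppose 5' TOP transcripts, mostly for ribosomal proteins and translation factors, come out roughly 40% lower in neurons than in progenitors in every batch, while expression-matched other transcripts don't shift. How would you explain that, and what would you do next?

Sequencing reports each transcript's share of the recovered RNA, so abundant neuronal messages could dilute the TOP set without any regulation. That would lower your expression-matched transcripts too, however, and they don't move.

Dissociation also removes neurites, which carry ribosomal protein mRNAs. To explain your result, neurons would have to lose roughly 40% of these messages beyond their loss of other transcripts. That is unlikely when most RNA in young neurons is in the soma and progenitors also lose processes. Handling could inhibit mTOR as well, but over an hour or two this mainly takes these long-lived messages off polysomes, leaving them available for sequencing.

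I would read this as a real decline accompanying differentiation. Dividing progenitors must double their ribosomes each cycle, whereas postmitotic neurons needn't. Reduced MYC-driven transcription and altered stabilisation through LARP1 and mTORC1 are plausible causes, which abundance alone can't distinguish.

Next, I'd confirm a few transcripts by single-molecule FISH in intact sections, where a preparation artefact would disappear. Then use 4-thiouridine labelling before dissociation to separate synthesis from decay. Ribosome profiling and protein measurements would show whether the RNA difference changes output, since TOP messages can be abundant yet poorly translated.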